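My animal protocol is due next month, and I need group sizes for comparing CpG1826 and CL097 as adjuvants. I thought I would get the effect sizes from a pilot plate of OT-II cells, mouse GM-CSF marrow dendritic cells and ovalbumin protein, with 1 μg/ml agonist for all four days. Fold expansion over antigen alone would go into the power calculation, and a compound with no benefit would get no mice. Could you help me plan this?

That calculation would assign no mice to CpG, an effective adjuvant, because the plate gives its effect the wrong sign. Both agonists practically eliminate day-four proliferation in this co-culture.

Expand the plate to include solvent, L-NMMA at 40 μM, indomethacin at 10 μM, and both, each with its own antigen-only baseline. Read division, live counts, nitrite and prostaglandin E2, and report the full set. Inhibiting nitric oxide synthase and cyclooxygenase together gives the greatest recovery, although it is still an open question whether fuller nitric oxide blockade would suffice alone.

Do not take effect sizes from the rescued wells, which may not even order the adjuvants correctly. Instead, write a small animal pilot into the protocol. Transfer OT-II cells and immunise with 25 μg ovalbumin in incomplete Freund's adjuvant, adding 20 μg CpG, 20 μg CL097 or no agonist. Use no inhibitors. Make day-eleven splenic OT-II counts the endpoint, then size the main groups from their variability and the smallest difference you care about.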